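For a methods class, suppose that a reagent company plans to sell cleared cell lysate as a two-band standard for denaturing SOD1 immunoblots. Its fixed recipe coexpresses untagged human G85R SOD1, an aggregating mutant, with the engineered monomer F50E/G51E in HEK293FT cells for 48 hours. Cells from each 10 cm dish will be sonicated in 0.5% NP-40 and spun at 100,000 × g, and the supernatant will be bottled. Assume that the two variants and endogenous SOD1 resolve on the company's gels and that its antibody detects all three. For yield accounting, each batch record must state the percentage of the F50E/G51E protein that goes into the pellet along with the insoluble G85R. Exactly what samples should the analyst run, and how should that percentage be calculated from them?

The natural approach is to compare the F50E/G51E band in matched supernatant and pellet samples, so I'll consider what could make that misleading.

Could I be counting the wrong SOD1? The three species resolve, so no. Could the antibody prefer one variant? That cancels, because I am comparing the same denatured protein between fractions.

I also wonder about assuming that the engineered monomer is soluble by itself. It might partly pellet without G85R, and I would need cells expressing it alone to claim that G85R drags it down. But the record asks how much is lost under a fixed recipe that always includes G85R. Protein in the pellet is lost whatever the cause, and subtracting a monomer-only value would understate that loss.

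That leaves recovery. Aggregates that fail to dissolve would be undercounted, although strong SDS, reductant, sonication and heat should disperse most SOD1 aggregates. Estimating the loss as input minus supernatant is less attractive, since a small loss would disappear into the error of two large signals.

So I would use the usual two samples from each batch, the cleared supernatant and its corresponding pellet. The analyst should remove the supernatant completely, record its volume, and dissolve the entire pellet in reducing SDS buffer with sonication and heating, making it up to that same volume. Equal volumes, adjusted to the same final sample buffer, then go on one blot. Loading equal protein masses would overrepresent the pellet.

With S and P as the background-subtracted intensities of the F50E/G51E band alone, the percentage pelleted is 100 × P / (P + S). If different proportions of the fractions are loaded, each intensity must first be divided by the proportion loaded.

My only precaution is a short dilution series to keep both readings within the linear range. I would guess that most of the monomer stays soluble, but I am confident that this is the right accounting whichever way it partitions.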